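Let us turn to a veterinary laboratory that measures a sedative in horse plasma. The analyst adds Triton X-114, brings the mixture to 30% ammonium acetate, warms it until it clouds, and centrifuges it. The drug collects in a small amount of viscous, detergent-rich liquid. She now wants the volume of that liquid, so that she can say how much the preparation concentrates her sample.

You might tell her to pour off the water and measure the rest. But at this salt level, the detergent can form the middle of three layers. Pouring leaves salty water beneath it, which inflates the volume and dilutes the drug. She should decant the top layer, slide a microsyringe to the floor of the tube, and slowly remove the bottom layer. Only afterward should she measure or add solvent. Evidence for this layer order comes from one plasma system, so she should first confirm it in a pilot tube of horse plasma.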